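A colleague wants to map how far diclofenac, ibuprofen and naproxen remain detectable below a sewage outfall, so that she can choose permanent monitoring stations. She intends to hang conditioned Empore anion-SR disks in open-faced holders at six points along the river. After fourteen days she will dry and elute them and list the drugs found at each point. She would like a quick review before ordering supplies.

Add a 0.2 µm polyethersulphone (PES) membrane over every disk. Your map depends on getting a workable disk back from each station, and uncovered ones can begin losing strength about a week into exposure to river water. They may still give satisfactory extracts, but processing becomes awkward. This rests on informal observation under tank conditions and may or may not apply below an outfall.

Covered samplers serve for about a fortnight. The membrane neither noticeably delays acidic herbicides nor holds much of them back, but your drugs need their own check. Expose covered disks to spiked river water, retrieve them at intervals, and extract membranes and disks separately.

Should you need open disks, compare a few with covered ones in site water and flow on days 4, 7 and 14. Try one to four days for screening first, treating that window as provisional outdoors.

Why would river water weaken a disk? The cause is unknown, so you can't count on a sheltered station being safe. Order the membranes, check drug uptake, and plan on covered samplers at all six points.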